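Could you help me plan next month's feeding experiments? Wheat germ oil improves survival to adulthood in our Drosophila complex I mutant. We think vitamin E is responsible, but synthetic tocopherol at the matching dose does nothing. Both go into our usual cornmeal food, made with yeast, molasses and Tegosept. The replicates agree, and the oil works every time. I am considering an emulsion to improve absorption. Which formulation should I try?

First retest the same dose with and without Tegosept. This preservative can harm mitochondria, and together with mild toxicity from a synthetic preparation, it could erase a benefit even while the oil works.

On both foods, give mutants and healthy flies no supplement, tocopherol or oil. Use at least five fresh vials of 25 first-instar larvae each, recording mold. Subtract unsupplemented survival from tocopherol survival on each food. A clearly larger mutant gain without Tegosept indicates masking, while losses among healthy flies suggest toxicity. Evidence comes from just one fly mutant, so let this test decide whether you reformulate.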